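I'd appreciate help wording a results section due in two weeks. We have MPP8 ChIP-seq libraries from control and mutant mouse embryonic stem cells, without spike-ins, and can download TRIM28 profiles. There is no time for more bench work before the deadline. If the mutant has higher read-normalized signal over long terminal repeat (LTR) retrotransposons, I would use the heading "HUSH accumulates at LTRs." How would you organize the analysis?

Write the section about MPP8, because these libraries cannot settle HUSH occupancy at LTRs. MPP8 is a shared subunit. In WDR82-null mouse embryonic stem cells, its read-normalized signal increases on HUSH-bound IAPEz elements that are losing TASOR, a defining HUSH component. Your mutant might not do this, but MPP8 data won't tell you.

1. Plot LINE-1 and LTR elements separately, since a combined average can hide opposing shifts.
2. Describe increases as relative. Without calibration, a site can gain a larger share of reads through losses elsewhere.
3. Mark the TRIM28-bound sites as suspect. Don't subtract TRIM28 signal or treat the overlap as a correction, because it cannot recover HUSH occupancy.
4. State that HUSH occupancy at LTRs and TRIM28-bound sites remains unresolved by these data.
5. After the deadline, tag endogenous TASOR and profile it with MPP8 in both lines. Define targets by both subunits in controls, and infer gain or loss from TASOR.

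If the signal is higher, submit under the heading "Relative MPP8 signal increases at LTRs."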